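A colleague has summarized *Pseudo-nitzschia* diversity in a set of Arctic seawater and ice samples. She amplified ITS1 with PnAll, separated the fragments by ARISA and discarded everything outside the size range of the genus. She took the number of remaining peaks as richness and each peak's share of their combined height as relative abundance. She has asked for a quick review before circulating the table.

Both columns need recalculating, because a fragment of plausible length need not be *Pseudo-nitzschia*. PnAll perfectly matches *Fragilariopsis oceanica*, a common Arctic diatom whose 190 bp product passes her size filter. Wherever it occurs, one true species reads as two, or two as three, and all the real proportions shrink.

She should first correct sizes against sequenced products, then assign peaks to the nearest base pair. The accepted species are *P. pungens* (142), *P. obtusa* (147), *P. seriata* (150 and 151, counted once, with 150 shared by *P. australis*), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). Only these belong in richness and in the summed height used for proportions. A sample with none has zero richness and undefined proportions.

The 190 bp peak and the unassigned peaks should have their own columns, as fractions of total signal. Unassigned peaks may represent other polar genera, so she should add them only to an upper richness estimate and an alternative denominator. Any that change her interpretation need sequencing.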